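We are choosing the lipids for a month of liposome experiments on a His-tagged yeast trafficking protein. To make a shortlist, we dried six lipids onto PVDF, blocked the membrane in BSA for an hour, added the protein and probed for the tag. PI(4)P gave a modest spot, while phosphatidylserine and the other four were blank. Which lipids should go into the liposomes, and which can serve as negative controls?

Your shortlist depends on what a blank means, so consider how a spot arises. Signal requires protein to reach a head group extending less than about 1.5 nm. BSA is much larger, and if it arrives first, it may cover that target. A blank can therefore mean either no binding or no access, and your negative control could be a real ligand. Adding protein and blocker together should let the protein compete while the excess BSA still coats the membrane.

Repeat the screen before choosing. Mix the protein at 1–5 µg/mL into fresh 3% BSA in PBS with 0.1% Tween 20. Put the dried, unblocked membrane straight in, rock for 1.5 hours at room temperature, then wash and detect as before. Include a solvent spot, an unrelated His-tagged protein and a known binding pair.

The masking explanation is unproven and the evidence is limited, so run a pre-blocked duplicate with the same protein incubation time and exposure. Build your shortlist from the repeat, and let liposome sedimentation confirm each candidate.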